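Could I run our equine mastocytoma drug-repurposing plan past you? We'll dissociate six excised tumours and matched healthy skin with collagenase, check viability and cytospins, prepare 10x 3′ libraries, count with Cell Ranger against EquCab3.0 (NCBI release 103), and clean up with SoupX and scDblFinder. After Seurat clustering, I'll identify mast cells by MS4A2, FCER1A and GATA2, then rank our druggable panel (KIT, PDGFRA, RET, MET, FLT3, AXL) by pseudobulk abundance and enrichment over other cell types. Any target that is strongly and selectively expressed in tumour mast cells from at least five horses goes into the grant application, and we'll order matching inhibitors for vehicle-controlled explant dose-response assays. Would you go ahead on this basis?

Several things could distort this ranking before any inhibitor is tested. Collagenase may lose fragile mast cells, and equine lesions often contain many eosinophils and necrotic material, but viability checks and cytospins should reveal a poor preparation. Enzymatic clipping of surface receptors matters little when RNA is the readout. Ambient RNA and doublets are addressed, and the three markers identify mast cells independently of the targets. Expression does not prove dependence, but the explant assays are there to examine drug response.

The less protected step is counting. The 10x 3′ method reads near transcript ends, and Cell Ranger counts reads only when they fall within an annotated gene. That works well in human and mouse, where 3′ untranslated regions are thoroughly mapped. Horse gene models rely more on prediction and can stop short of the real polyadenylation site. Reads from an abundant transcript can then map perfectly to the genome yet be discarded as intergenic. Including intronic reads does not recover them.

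That would cost a candidate, but the grant and the orders follow high counts, so a false positive is the more expensive error. If the gene models are uncertain, what establishes that a feature called RET or MET encodes that receptor? Nothing in the plan does. Names are also assigned largely by prediction, and one attached to an abundant mast cell gene would produce exactly the strong, selective signal being sought. The ranking would actively favour such a mistake.

All six horses share the reference, so agreement among five offers no protection. SoupX and scDblFinder would leave genuine mast cell RNA alone, and an inhibitor might still kill explant cells through KIT or another kinase, apparently confirming the wrong target. Whether any of these labels is wrong cannot be told from counts, but there are only six to check.

Go ahead with one precaution before nominating targets or ordering drugs: translate each panel gene's model from release 103 and identify its best human protein match. A true receptor should align along its length, including the kinase domain, whereas an unrelated protein of a few hundred residues would be obvious. Relabel any mismatch and rank only the verified kinases.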